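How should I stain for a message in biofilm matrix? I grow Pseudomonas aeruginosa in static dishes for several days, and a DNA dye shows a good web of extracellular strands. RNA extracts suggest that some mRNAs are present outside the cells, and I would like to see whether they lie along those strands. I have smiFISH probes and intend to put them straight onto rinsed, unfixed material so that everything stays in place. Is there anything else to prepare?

Best answer: Yes, you need a light DNase digestion first. Extracellular DNA shields its bound RNA from probes, so untouched strands can look empty while carrying your transcript.

Incubate parallel dishes with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, in buffer containing magnesium and calcium, for 30 minutes at 37°C. Rinse, then hybridise. Use the lowest concentration that gives clear signal on unbroken strands, probably 0.05–0.1 mg/mL, since excess enzyme destroys the web. Digest your negative controls equally, and repeat the titration whenever the enzyme batch or sample type changes.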